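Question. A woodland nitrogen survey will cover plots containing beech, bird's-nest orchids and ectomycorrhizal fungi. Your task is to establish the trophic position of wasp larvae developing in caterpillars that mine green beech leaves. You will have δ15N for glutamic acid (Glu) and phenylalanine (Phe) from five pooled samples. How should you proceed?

Model answer. Estimating trophic position means using one compound as the other's yardstick, and a yardstick that responds unexpectedly distorts the result. Sequencing counts suffer likewise when scaled by a total that individual genes do not track.

The danger requires a step that shifts Phe. Fungus-fed orchids can raise it 11–20‰ above their fungus with little change in Glu, so they look autotrophic unless each compound is assessed separately. This chain, however, runs from green leaves through animals, where Glu rises 7–8‰ per step and Phe barely changes.

I would therefore calculate (Glu − Phe + 8.4)/7.6 + 1 for each sample and report the mean and spread, expecting about 3.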